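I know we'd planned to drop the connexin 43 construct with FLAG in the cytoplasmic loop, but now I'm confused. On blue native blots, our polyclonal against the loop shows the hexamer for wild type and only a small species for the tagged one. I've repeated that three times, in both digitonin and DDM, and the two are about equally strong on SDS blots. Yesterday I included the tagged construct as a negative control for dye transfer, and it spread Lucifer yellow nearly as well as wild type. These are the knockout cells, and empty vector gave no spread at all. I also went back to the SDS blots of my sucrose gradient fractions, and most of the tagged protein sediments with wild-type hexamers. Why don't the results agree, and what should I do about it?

Keep the construct. Dye transfer and sedimentation both say it assembles, so the native blot is probably misleading. Even a polyclonal can miss an assembled complex, and equal SDS signals don't rule that out. FLAG may disrupt the loop epitopes accessible in hexamers, leaving others exposed only in monomers or after SDS. Alternatively, Coomassie may split a slightly weakened hexamer during electrophoresis.

1. Probe duplicate native blots from one extract with a C-terminal Cx43 antibody and anti-FLAG, titrating each and including untagged wild type. You can also denature the membrane with SDS before probing. A specific hexamer band with any of these means the original blot missed it. A negative with anti-FLAG won't settle it, since FLAG could also be buried.

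2. If none appears, run a native lane into a second SDS dimension. Signal only at the small position points to dissociation.

3. In that case, crosslink before solubilizing or use clear native PAGE, with wild type alongside.

Meanwhile, use the gradients as your assembly assay.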